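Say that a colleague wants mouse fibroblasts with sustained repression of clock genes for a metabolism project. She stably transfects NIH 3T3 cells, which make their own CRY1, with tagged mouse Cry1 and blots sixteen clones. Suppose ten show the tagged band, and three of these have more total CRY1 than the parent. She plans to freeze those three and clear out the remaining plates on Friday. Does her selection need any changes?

She should keep all ten tagged clones for now. Her rule assumes that a working line must contain extra CRY1. In a human breast cancer line, stable expression of tagged CRY1 can leave total protein below the parental level while targets are repressed. Whether mouse fibroblasts behave this way is unknown, so she should check before discarding anything.

She needs several empty-vector clones, grown in the same format as the ten, to show ordinary clonal variation. For each clone, she should blot equal protein, sum the tagged and endogenous CRY1 bands, and normalize to actin. She should then measure mRNA of the direct target Dbp in repeat cultures.

If Dbp falls reproducibly without extra protein, her cutoff should go. If it falls only with extra protein, she can keep the cutoff. If the controls vary as much as the transfectants, she should try pools or inducible expression.

If she cannot run that comparison, she should skip the cutoff, and first try advancing all ten and keeping those that repress Dbp most consistently.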